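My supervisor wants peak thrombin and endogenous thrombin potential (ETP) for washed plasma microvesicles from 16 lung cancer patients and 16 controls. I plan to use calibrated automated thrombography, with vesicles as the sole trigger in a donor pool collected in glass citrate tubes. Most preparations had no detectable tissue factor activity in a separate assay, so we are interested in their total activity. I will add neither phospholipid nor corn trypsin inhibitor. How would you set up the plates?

Two things need changing before you plate anything.

Most importantly, neutralise the pool's tissue factor pathway inhibitor (TFPI). Weak samples otherwise tend to give irreproducible curves that never finish, leaving ETP missing and peak exaggerated. This can help even without detectable tissue factor, possibly because TFPI also inhibits factor Xa and early prothrombinase.

Also replace the pool, since glass activates the contact pathway and can make blanks generate thrombin. Draw into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first. Centrifuge at room temperature for 15 minutes at 2,000 g, pool, repeat and freeze at −80°C.

Preincubate all thawed plasma, including that for calibrators, with inhibitory anti-human TFPI antibodies at 37°C for 15 minutes. Titrate around 100 µg/mL. Plate duplicates of 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Warm for 10 minutes, dispense calcium and substrate, and record for 90 minutes.

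These conditions have had little validation, so require finished control curves and flat treated blanks first. Expect peak to separate samples better than ETP.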